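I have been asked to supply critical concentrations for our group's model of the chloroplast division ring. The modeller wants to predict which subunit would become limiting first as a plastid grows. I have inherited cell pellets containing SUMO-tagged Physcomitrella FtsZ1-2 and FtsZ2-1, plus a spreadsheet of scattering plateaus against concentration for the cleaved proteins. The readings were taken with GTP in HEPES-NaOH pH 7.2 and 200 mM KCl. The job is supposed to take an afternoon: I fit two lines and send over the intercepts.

These are the two moss isoforms at pH 7.2, where they aggregate. The high KCl also favours precipitation, and the NaOH brings in inhibitory sodium. Aggregate scattering rises with concentration, so even a tidy line could give me a meaningless intercept. I need new measurements.

I will lyse the pellets in 50 mM glycine-KOH pH 9.5, 100 mM KCl, 1 mM MgCl₂ and 5% glycerol, then cleave with 0.5 mM GDP present. The evidence on solubility is only qualitative, so I will spin each stock and measure what stays dissolved.

My titration will use **37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol** at 25 °C. I expect a threshold near 2 µM, so 0.5–10 µM should bracket it. I will add 5 mM GTP, wait out the lag, subtract no-GTP readings at 350 nm, and extrapolate the rising branch to zero. Grids must confirm that filaments need GTP.

I must also tell the modeller that thresholds at pH 10 may differ from those in plastids.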